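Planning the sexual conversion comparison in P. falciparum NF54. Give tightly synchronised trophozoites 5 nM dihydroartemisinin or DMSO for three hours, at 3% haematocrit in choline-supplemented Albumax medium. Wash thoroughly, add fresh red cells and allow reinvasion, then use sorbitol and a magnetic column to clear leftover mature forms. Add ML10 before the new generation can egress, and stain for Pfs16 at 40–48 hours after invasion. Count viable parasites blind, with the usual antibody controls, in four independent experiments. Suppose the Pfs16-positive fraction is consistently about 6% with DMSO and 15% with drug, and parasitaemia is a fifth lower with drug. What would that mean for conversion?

A rise from 6% to 15% is a change in a ratio, so I first need to know whether losing asexual parasites could produce it. If the control yields 100 parasites, six are sexual. The treated culture yields 80, and even if every missing parasite were asexual, those six would make only 7.5%. I would actually be seeing twelve. Selective killing alone would need a 60% fall in parasitaemia, three times the loss supposed here.

Could timing distort the denominator instead? Dihydroartemisinin can delay development, and if control schizonts burst first, their new rings would dilute the sexual fraction. But ML10 holds that generation inside its red cells, so neither arm gets an extra multiplication. By 40–48 hours Pfs16 should be well established in young gametocytes, and any lag in the treated arm would tend to hide positives.

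Carryover deserves a thought, because gametocytes already in the culture tolerate sorbitol. The magnet removes the pigmented ones, though, and any very young ones slipping through come from the same starting culture in both arms. Their survival could hardly double the number of positives per red cell. Nor is the medium a likely inducer, since choline suppresses the commitment caused by lipid precursor shortage, and both arms share the medium, haematocrit and washes. The slightly denser control would, if anything, deplete it faster.

I would therefore read this result, with good confidence, as a real increase in sexual conversion following the trophozoite pulse. The sexual share of the next generation rises about two and a half times, and the yield of early gametocytes roughly doubles despite the drug's cost to growth. That conclusion applies to NF54 at this dose and stage under choline supplementation, and I will run the comparison as planned.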